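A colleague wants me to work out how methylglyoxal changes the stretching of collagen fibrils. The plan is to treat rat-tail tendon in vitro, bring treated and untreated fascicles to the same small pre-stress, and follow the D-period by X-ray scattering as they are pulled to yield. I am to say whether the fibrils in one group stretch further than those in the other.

My instinct is to calculate (D − D₀)/D₀ and trust the common pre-stress to line everything up. It won't necessarily do so. In rat-tail fascicles at 1.5 MPa, 30 mM methylglyoxal takes roughly 1 nm off D₀ in 6 hours and nearly 2 nm in 24. A fibril starting 2 nm shorter registers about three extra percentage points on arriving at the same period. Switching to D − D₀ doesn't help, as it contains the same baseline.

So the first frames come first. I'll compare D₀ across groups with pre-stress and hydration matched. If the gap is within measurement precision, or small beside the controls' extension to yield, ordinary strain is enough.

Otherwise, I'll begin with absolute D at tissue yield, located by a 0.2% strain offset. Taking treated minus control throughout, the difference in extension is the difference in yield period minus the difference in starting period. My colleague will get both pieces, together with strain and stress, and I'll describe treated fibrils as reaching a longer period only where absolute D shows it.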